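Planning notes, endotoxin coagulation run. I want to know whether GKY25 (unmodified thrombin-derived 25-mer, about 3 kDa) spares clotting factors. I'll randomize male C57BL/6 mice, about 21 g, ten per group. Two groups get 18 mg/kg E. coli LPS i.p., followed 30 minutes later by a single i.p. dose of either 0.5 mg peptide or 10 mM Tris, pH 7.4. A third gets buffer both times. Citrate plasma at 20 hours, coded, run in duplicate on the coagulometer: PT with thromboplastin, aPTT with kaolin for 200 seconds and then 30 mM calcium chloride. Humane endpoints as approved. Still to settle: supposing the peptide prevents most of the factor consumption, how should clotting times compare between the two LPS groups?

Let's draw the untreated course first. This much LPS induces tissue factor and sustained thrombin generation in the mouse, using up clotting factors. By 20 hours, the plasma should clot more slowly when we trigger it, so we expect both PT and aPTT to be longer than in buffer-only animals. Preserving the factors should pull both times back down.

Now we should ask whether the peptide could act in the cuvette. GKY25 is cationic and can interfere with contact activation, so enough carried over in plasma could lengthen a kaolin aPTT and conceal the protection. We give about 170 nmol, which, spread through roughly 4 to 5 mL of extracellular fluid, amounts to a few tens of micromolar. That could matter soon after injection. However, we sample 19.5 hours later, and an unmodified 3 kDa peptide is exposed to both proteolysis and renal filtration. Even allowing a generous two-hour half-life for endotoxic kidney impairment, we get nearly ten halvings, leaving roughly tens of nanomolar. That is far below the micromolar levels at which we'd expect interference. Rapid clearance is also compatible with protection, since damping the early response reduces later consumption.

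We could also lose the sickest untreated mice to humane endpoints before sampling. That would tend to narrow the difference, and is unlikely to reverse it, so we'd report losses by group.

If the peptide prevents most consumption, we should see shorter PT and aPTT in the LPS-plus-peptide group than in the LPS-plus-Tris group. The treated values should lie close to the buffer-only values, probably remaining slightly prolonged, while the untreated LPS group has the longest times.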